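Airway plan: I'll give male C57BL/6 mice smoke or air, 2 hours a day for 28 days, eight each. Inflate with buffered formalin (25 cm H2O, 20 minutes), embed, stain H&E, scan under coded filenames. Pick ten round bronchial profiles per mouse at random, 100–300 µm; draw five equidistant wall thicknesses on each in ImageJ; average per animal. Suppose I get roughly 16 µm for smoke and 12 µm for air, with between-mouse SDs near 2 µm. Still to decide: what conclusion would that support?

This would support the conclusion that 28 days of smoke exposure thickens the walls of 100–300 µm airways in male C57BL/6 mice, by about 4 µm, or one-third.

The mouse is the experimental unit, so n is eight per group. With SDs of 2 µm, the standard error of the difference is 1 µm. That gives t of about 4 on 14 degrees of freedom, p near 0.001, and a 95% confidence interval of roughly 2–6 µm.

Larger airways have thicker walls, so could the size mix explain it? The smoke sample would have to be consistently shifted toward much larger airways. Random selection of 80 profiles per group from the same diameter window makes that unlikely, and chance differences in the mix are already included in the between-mouse SD. Fixed inflation pressure standardizes distension, round profiles limit oblique cuts, and coded files keep my expectations out of the measurements.

I'll report it as smoke-induced airway wall thickening, with the eight animal means plotted for each group.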